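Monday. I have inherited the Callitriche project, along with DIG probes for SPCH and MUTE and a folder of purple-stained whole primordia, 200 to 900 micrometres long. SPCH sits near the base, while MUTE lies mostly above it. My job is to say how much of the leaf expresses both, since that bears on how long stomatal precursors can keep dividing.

My answer hangs on the most distal SPCH cells. Those are likely to be scattered, and scattered cells are what a colour reaction can overlook. Tracing these photographs could give me too short a domain and too little overlap.

I therefore need tyramide fluorescence, even with just one gene per specimen. I will hybridize fresh primordia, wash, quench endogenous peroxidase and block. Then come mouse anti-DIG, a peroxidase secondary and Alexa Fluor 488 tyramide, with washes between them. Two days in 1% Calcofluor White in ClearSee will give me cell outlines for the confocal.

I must scan right to the apex, including everything that looks empty in the old pictures. I will accept granular clusters within epidermal cells, provided the sense samples lack them, and plot each cell's fractional position against primordium length.

Could I just stretch the old boundaries by some percentage? No, there is no general correction, and sometimes the methods agree. The folder can serve as a survey, and my measurements will come from the stacks.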